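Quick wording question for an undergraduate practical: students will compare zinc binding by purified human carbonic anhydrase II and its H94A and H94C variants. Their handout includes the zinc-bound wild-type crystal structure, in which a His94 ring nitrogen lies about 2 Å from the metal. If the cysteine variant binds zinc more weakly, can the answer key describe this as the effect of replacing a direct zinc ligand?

**Best answer:** Yes. Cysteine or lysine effects mislead when they are used to confirm a merely predicted contact. In the dopamine transporter in cultured cells, they reduce zinc potency at an alanine-tolerant position that probably is not a ligand. Labs' results differ on that, so the check is the distance in an experimental structure. Your handout supplies it: about 2 Å is direct coordination, regardless of how any variant behaves. Write in the key that replacing the zinc ligand His94 weakens binding.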